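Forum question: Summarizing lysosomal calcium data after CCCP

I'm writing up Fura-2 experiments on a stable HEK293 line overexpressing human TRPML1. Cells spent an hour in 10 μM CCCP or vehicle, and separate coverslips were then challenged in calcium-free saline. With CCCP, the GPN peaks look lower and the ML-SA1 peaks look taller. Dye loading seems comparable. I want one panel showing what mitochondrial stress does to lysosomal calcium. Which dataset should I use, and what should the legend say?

Best answer: Show both, because the combination is your finding. GPN bypasses TRPML1 and approximates how much calcium is stored. The ML-SA1 peak depends on how far efflux through the channel outpaces cytosolic clearance. ROS from stressed mitochondria hold TRPML1 at a higher open probability, which can drain part of the store over an hour and still produce a faster burst with agonist. Having plenty of channels does not make that burst depend on content alone.

Subtract each trace's baseline, divide CCCP by vehicle within each probe, and plot the two ratios beside a reference line at one. Your legend could read: "Reduced GPN and enhanced ML-SA1 responses are consistent with TRPML1 sensitization and ongoing calcium leak."

Keep the words "consistent with," since you have not measured luminal calcium and GPN can recruit the ER too. For firmer support, patch whole endolysosomes, which fixes the luminal solution. Basal current should rise after CCCP, and that rise should mostly disappear with 5 mM N-acetylcysteine or with zebrafish TRPML1.1 in place of the human channel.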